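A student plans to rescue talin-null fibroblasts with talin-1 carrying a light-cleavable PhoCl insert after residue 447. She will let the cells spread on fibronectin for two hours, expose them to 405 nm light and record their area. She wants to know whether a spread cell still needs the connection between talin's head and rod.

**1. Would an unchanged area show that the connection is unnecessary?**

No. At this site, PhoCl and PhoCl2c leave cells spread even after minutes of intense violet light, although the connection is essential.

**2. What should she build instead?**

She should use the noncovalent AsLOV2-Zdk2 pair, which collapses many cells within tens of seconds under weak blue pulses. She coexpresses talin(1–447)–mCherry–AsLOV2(V416L) and Zdk2–YPet–talin(448–end), confirming that dark rescue requires both chains. She images at 514 and 561 nm, since 488 nm promotes unbinding, and stimulates with repeated 458 nm pulses, starting near 3.2 mW/cm² with four scan iterations. A light-insensitive AsLOV2 control gets identical pulses, and she lowers the light if it responds.

**3. How should she interpret a cell that still stays spread?**

She first needs evidence of release. Separation of the two colors indicates it, although overlap does not exclude it. With overlapping colors, shorter pulse intervals that spare the control are the first thing to try. She should call the connection dispensable only if function survives both confirmed release and mechanical stress.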